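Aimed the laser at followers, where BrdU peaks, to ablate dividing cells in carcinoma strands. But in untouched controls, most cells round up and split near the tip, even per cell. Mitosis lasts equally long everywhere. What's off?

Most likely you're aiming where cells copy their DNA, and they divide somewhere else. BrdU marks S phase, and mitosis comes several hours later. In 3D strands, cells can replicate as followers and then drift tipward during G2, so leaders may divide most despite labeling least. Since mitosis lasts equally long everywhere, the excess at the tip reflects real divisions.

This drift may not occur in every line, so check your control movies. Track 20 to 30 tip divisions backward for 4 to 10 hours and see whether those cells came from the BrdU peak. Separating drift from random swapping takes around a hundred tracks from all positions, averaging signed velocity relative to the tip. If you can't follow them, give a 30 minute EdU pulse, fix at 0, 4, 8 and 12 hours, and stain for phospho-histone H3. Forward movement would shift the label tipward, with labeled mitoses appearing there.

If cells hold their positions, followers may simply spend longer in S phase, which raises labeling without adding divisions. Sequential EdU and BrdU pulses about two hours apart will test that, provided your antibody doesn't recognize EdU. If labeled followers rarely reach mitosis at all, suspect G2 arrest.

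For the next ablation, pick targets live, using rounding at the tip for mitotic cells or loss of PCNA foci for G2 cells. A geminin reporter pools S with G2, so it could send you back to replicating followers. Include sham shots and ablate nondividing cells at matching positions, since killing any tip cell can stall a strand. Keep your existing data, as those ablations may have removed the cells that supply the tip divisions.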